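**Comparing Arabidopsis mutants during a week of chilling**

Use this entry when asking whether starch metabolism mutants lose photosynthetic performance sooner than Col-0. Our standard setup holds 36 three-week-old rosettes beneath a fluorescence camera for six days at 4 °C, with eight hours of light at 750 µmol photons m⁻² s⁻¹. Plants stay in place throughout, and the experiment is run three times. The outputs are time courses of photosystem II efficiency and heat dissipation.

The same cold leaves receive every saturating pulse for six days. Although pulses contribute very little to daily light, measuring more than once an hour can substantially inhibit such plants and mimic cold injury. Damage may build up because carbon fixation and repair are both slowed. Choose the schedule around this risk.

1. **Prepare the plants gradually.** Increase the light stepwise, acclimate for a day, and record one warm day. This helps separate the response to light from the response to cooling.
2. **Take Fo and Fm once before dawn.** The night provides dark adaptation for Fv/Fm = (Fm − Fo)/Fm.
3. **Set daytime readings 60 minutes apart.** This is the main protection against measurement injury. From F′ and Fm′, obtain ΦPSII = (Fm′ − F′)/Fm′ and NPQ = Fm/Fm′ − 1. Quenching retained overnight is missed when you use that morning's Fm.
4. **Limit dark relaxation to two minutes.** If components are needed, darken after each reading and pulse again for Fm″. Most fast quenching relaxes in this time, and longer darkness is reported to cause stress.
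5. **Separate the components.** Fast NPQ is Fm/Fm′ − Fm/Fm″, and slow NPQ is Fm/Fm″ − 1. Avoid equating the latter with damage, since zeaxanthin and chloroplast movement also contribute.
6. **Keep controls of each genotype free of daytime pulses.** The hourly limit is poorly established, so it needs checking. Match their cold and light, compare predawn Fv/Fm daily, and compare ΦPSII once at the end. Extend the interval if routinely measured plants lag.
7. **Use other plants for rapid kinetics.** Faster sampling of the main tray requires a full-length pilot showing no penalty at your pulse settings, because harm may emerge late.
8. **Put Col-0 in every run.** Estimate run and genotype variance for each trait, and distrust differences across runs where run dominates.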